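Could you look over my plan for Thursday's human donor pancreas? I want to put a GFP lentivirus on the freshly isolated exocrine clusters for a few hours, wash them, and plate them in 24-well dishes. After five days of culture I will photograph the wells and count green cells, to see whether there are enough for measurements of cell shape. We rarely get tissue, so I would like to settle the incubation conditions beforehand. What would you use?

Use the ordinary 37°C incubator for both the exposure and the culture.

There is one job with this tissue for which I would advise otherwise. When fresh clusters spend the night with Amylase-Cre and floxed-stop GFP adenoviruses and are then plated warm, exposure at 37°C labels fewer cells than exposure at 4°C. Your vector, however, is a lentivirus. A short lentiviral exposure gives GFP in these cells at 37°C and fails at 4°C, so refrigerating would cost you the experiment.

On Thursday, divide the clusters evenly among replicate wells, keeping one free of virus so that you can judge the tissue's own fluorescence. Add the lentivirus to the others and incubate for the few hours you planned. Wash, seed into your 24-well dishes, and return them to the incubator. On day five, photograph every well with the same settings, set the threshold from the untreated well, and count the cells above it.

Your plan needs no special temperature step. Go ahead at 37°C.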